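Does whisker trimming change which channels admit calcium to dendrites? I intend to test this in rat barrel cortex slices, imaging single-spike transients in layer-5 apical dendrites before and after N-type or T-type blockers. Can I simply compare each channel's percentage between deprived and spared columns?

Measure spike height and width at your imaging spot before and after each blocker and vehicle, in both groups. Subtraction requires a constant spike. In young mouse layer-5 proximal apical dendrites, N-type block widens it and boosts calcium, whereas ML218 plus NNC 55-0396 shrinks it and cuts calcium. Other labs see different effects elsewhere, so your rats need their own test. Compare approximate shares if a selective blocker lowers calcium with the waveform preserved in both groups. Otherwise, compare deprived and spared columns by drug-sensitive fraction.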